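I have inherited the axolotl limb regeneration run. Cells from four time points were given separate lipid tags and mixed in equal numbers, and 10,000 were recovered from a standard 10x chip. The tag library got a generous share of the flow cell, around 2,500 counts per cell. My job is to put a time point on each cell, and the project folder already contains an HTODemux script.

That depth worries me, because HTODemux, like GMM-Demux, can turn more singlets into false doublets as counts reach the thousands. I'll use deMULTIplex2. Loading predicts 8% doublets, three quarters of them between time points, so I expect about 6% called. The effect is thinly documented, so I'll downsample and see whether HTODemux rises past that figure with depth. I'll also check my new labels for missing doublets and excess unassigned cells. Missing doublets would be my concern with hashSolo or loosened hashedDrops, and unassigned cells with default hashedDrops.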